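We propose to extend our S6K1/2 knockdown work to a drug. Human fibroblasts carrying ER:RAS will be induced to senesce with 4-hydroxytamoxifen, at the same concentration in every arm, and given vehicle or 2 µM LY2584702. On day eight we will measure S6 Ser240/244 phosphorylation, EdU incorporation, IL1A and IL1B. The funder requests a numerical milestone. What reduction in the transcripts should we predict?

Reviewer's comments. Some will ask whether the inducer itself alters inflammatory genes, but it is matched across arms.

The harder matter is the move from having less of a protein to having an inhibited one. Effect sizes don't reliably survive that move, and evidence that a drug reaches its target says little about the size of a separate response. A milestone drawn from your knockdown work would be too ambitious, and you could miss it with a flawless phospho-S6 blot in hand.

For this system the direction is known, though the cause is not. LY2584702 suppresses S6 phosphorylation, yet IL1A and IL1B decline only slightly. Knockdown of either kinase alone lowers cytokines with that phosphorylation almost undisturbed.

I would predict a reduction far below that from depletion or mTOR inhibition. Write 20%, label it a planning assumption, and state that no detectable change is possible. Since that is only 0.32 cycles, divide each induction between drug and vehicle and estimate the variability in a pilot. If the paired differences have a standard deviation of 0.5 cycles, you will need about 26 pairs. Include combined knockdown and 25 nM Torin1 as positive controls, and make the milestone an estimate of the drug's effect with its confidence interval.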